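**Using endocytosis inhibitors when few cells take up DNA**

In mouse Krebs-2 ascites cells, where roughly 1% take up DNA, methyl-β-cyclodextrin, chlorpromazine and wortmannin raise the bulk qPCR signal for added DNA about 5- to 30-fold, even after DNase and protease stripping. Which drugs do this differs between cell types. In human B-lymphoma cells, chlorpromazine and wortmannin lower the signal, while nystatin, which lowers it in Krebs-2, raises it about fourfold. Cytochalasin D lowers it in both. Some drugs change direction between runs.

Bulk qPCR sums all cells, so comparable entry into a few percent of the remaining cells would outweigh even complete inhibition. Membrane damage is a possible explanation, but has not been shown to cause the rise. Intact cells might instead take up more DNA or degrade less, in which case sorting out damaged cells would not remove it.

This procedure is workable, though rises can still occur at doses chosen by titration.

1. Titrate several drugs per pathway in each cell type, alongside vehicle controls. Treat for 30 minutes at 37°C, then wash.
2. Give 500,000 cells 0.1 μg fluorescent DNA in 500 μl additive-free medium for 30 minutes at room temperature in darkness. Wash, and count labeled cells in a parallel sample.
3. Digest at 37°C with 10 μg/ml DNase and 10 mM MgCl2 for 10 minutes, then 20 μg/ml proteinase K for 30 minutes, washing twice after each.
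4. Extract DNA and run qPCR with probe-specific primers against a genomic reference. Compare with the counts, which can fall while the stripped signal stays unchanged or even rises.

Before interpreting pathways, include an impermeant dye during probe exposure and compare treated and vehicle cells by flow cytometry. If dye-positive cells carry much probe, first try lower doses, other drugs or sorting intact cells. If they carry little, proceed, unless labeling or the stripped signal has risen; then strip and image dye-negative cells to distinguish binding from entry.

Rises are known for a 500 bp probe in these two tumor models. Whether they occur with other cargoes, non-tumor cells or populations where most cells take up DNA is not established. The usual reading of inhibitor results applies when drug-induced entry is small relative to normal uptake.

If you cannot run the check, treat a large rise as leaving that pathway untested, and assign a route only when independent inhibitors reproducibly lower the stripped signal.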